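Cell biologists naturally trust a low-passage mutant line to remain mutant. However, hamster lines deficient in heparan sulfate can contain cells that make this surface sugar. Their origin is unknown, but within weeks they can dominate and conceal a protein's dependence on the sugar for binding. Any propagated culture can lose the property being assayed as one subpopulation displaces another.

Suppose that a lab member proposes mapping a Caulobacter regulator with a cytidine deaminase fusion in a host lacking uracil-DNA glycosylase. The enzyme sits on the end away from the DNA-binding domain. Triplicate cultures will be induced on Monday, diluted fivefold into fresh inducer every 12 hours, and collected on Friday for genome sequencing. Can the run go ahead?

Four days of division could let lightly edited bacteria displace heavily edited ones, as sugar producers displace the mutant line. Real targets would then be missing from the map. Subcloning, which rescues the hamster line, would discard most of the edits here.

Longer induction can give less signal. In Pseudomonas, editing can fall across promoters after about 24 hours, probably because the mutations slow growth. This is only a suspicion in Caulobacter, so establish the harvest time first.

1. Induce a pilot under the proposed conditions.
2. Freeze pellets at 12, 24 and 48 hours, then daily until Friday.
3. Sanger sequence several strong and weak known targets, recording each one's most edited base.
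4. Use the time of highest editing for genome sequencing.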